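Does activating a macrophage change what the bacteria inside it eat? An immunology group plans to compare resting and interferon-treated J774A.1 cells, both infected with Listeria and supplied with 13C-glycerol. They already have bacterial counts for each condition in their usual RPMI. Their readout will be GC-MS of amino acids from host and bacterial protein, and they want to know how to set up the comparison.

Wash the glucose-grown cells at infection and switch both groups to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Bacterial label requires passage through the host followed by bacterial use, so without passage, both groups read zero whatever their appetite. As little as 2.5 mM glucose can erase host and bacterial labelling in thriving cultures, possibly by hindering uptake. Glucose must therefore go, but only for about six hours, because the macrophages suffer without it. The supporting evidence is slim, so check labelling and viability against parallel dishes that retain glucose.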